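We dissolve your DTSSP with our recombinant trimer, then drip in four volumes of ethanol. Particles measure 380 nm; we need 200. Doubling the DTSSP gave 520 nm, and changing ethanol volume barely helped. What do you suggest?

Form the particles without DTSSP, then collect them and crosslink in buffer. DTSSP present during desolvation can enlarge particles as its amount rises, probably by making temporary contacts between crowded proteins permanent. That fits your result on doubling it.

Drip the four volumes of ethanol into the protein alone, about 3 mg/mL in PBS, at 1 mL/min with brisk stirring. Pellet at 15,000 g for 15 minutes and sonicate into the original volume of buffer, free of Tris, glycine and reducing agents. Add fresh DTSSP to 5 mM, with half that in a parallel batch. Stir for an hour at 4 °C, quench with 30 mM Tris for 15 minutes, and wash at 20,000 g for 30 minutes.

Check protein recovery, because unfixed particles of some proteins redissolve. If yours do, add DTSSP after the ethanol but before pelleting, or use the lowest early dose that preserves them.

Measure an aliquot just before adding DTSSP. For samples in ethanol, use the mixture's viscosity, since water settings overstate the size. If it is near 200 nm and grows afterwards, the particles are bridging, so reduce the DTSSP or dilute the suspension. If it is already large, halve the protein concentration, lower the salt, and move the pH further from the trimer's isoelectric point, staying between 7 and 8.5 for crosslinking. Growth only after washing calls for a gentler spin.

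Choose the lowest DTSSP level that holds size and count rate overnight in PBS, and confirm that the trimer is still folded, ideally with a conformation-specific antibody.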